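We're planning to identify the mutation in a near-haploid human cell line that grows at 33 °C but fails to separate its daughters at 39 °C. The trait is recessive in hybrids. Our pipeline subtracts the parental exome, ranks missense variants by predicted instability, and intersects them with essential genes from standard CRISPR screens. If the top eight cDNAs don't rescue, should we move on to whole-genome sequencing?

Before collecting more data, consider that your pipeline decides what a culprit must look like, partly from measurements made under other conditions. Filters like that consistently miss real cases with a different profile. In skin imaging, one group of mast cells is relatively bright in culture but unaccountably dim in living tissue, so culture-based thresholds can overlook it.

Your borrowed measurement is essentiality, normally determined at 37 °C. A gene needed only at 39 °C would look unimportant, and a stop codon in it wouldn't even reach the ranking. You might go searching noncoding DNA with the answer already in your exome.

Complete loss of such a gene can make mouse cells temperature-sensitive, with DIAPH3 as the example. One gene can't tell us how likely this is in your human line, but it is cheap to look.

Reopen the variants absent from the parent, and include nonsense, frameshift and canonical splice changes. Rank by roles in cytokinesis and related processes. Neither dispensability at 37 °C nor having paralogs should lower a gene's place. Test the best matches with wild-type and mutant cDNAs. For any that rescues, recover parental knockouts at 33 °C and compare them at 33, 37 and 39 °C, looking for a heat-dependent failure that the cDNA corrects.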